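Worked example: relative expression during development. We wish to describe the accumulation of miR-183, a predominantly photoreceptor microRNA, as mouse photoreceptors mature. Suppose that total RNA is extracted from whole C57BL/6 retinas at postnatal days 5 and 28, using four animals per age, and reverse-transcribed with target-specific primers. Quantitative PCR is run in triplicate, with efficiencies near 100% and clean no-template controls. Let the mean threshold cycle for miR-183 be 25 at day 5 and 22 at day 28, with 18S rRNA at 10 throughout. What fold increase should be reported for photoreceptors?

Report an approximately eightfold increase in miR-183 from day 5 to day 28, measured in whole retina relative to 18S rRNA and mainly reflecting accumulation in maturing photoreceptors.

First, normalize each age to the reference. At day 5, ΔCt is 25 − 10 = 15, and at day 28 it is 22 − 10 = 12. The difference, ΔΔCt, is 12 − 15 = −3. With efficiencies near 100%, each cycle represents a doubling, so the relative expression is 2³ = 8.

The extract also contains RNA from other retinal cells, so we should ask whether the rise could simply mean that photoreceptors make up more of the older retina. For that to explain an eightfold change, they would have to supply no more than an eighth of the RNA at day 5, even if they supplied all of it at day 28. The real shift is much smaller. Cones are born before birth and rod production peaks around birth, so most photoreceptors are already present by day 5. As rough estimates, they make up half or more of retinal cells then and about three quarters in the adult. Cell share only approximates RNA share, but a shift of that size is worth about half a cycle of the three observed. It may enlarge the figure somewhat, but it leaves the conclusion of a strong, severalfold rise in photoreceptors intact.

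To express the uncertainty, average the technical triplicates for each animal and treat the four animals per age as the independent replicates. Calculate the confidence interval on the ΔΔCt scale, then convert its limits to fold changes and give them alongside the eightfold estimate.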